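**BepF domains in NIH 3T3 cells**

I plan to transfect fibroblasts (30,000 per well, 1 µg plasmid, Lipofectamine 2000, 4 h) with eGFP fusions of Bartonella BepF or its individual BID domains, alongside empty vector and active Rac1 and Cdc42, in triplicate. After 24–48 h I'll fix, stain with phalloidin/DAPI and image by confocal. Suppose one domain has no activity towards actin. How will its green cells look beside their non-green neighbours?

I'll follow the construct from the tube to the image. Lipid and DNA land on the whole coverslip, but only some cells get enough plasmid into the nucleus to turn green. One microgram is generous for 30,000 cells, so I wonder whether transfection itself could disturb actin. To mislead me, that disturbance would have to be specific to green cells and persist for a day or two after a four-hour exposure. The neighbours met the same complexes, and most survivors should have respread by then. Badly damaged cells will tend to detach and leave with the washes, although a few rounded ones may remain.

Next the plasmid becomes protein. Could the eGFP rearrange actin? It has no appreciable affinity for actin or Rho GTPases, and its weak dimerisation gives an inactive domain no obvious way to signal. Extreme expression can cause aggregates or shrinkage, but I'd expect that only in the brightest few cells. The tag would have to reshape ordinary, moderately expressing cells to change my answer, which is unlikely and would show in the eGFP-only vector wells.

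The fusion might also be clipped or misfolded, leaving green fluorescence without an intact domain. That wouldn't alter how an inactive construct looks, although I'd want an anti-GFP blot before arguing backwards from normal cells to an inactive domain. Finally, formaldehyde retains both the fusion and the filaments, and phalloidin reports F-actin in its own channel, so green filling a thin protrusion needn't be mistaken for new actin.

I therefore expect the green cells to look like their non-green neighbours and the empty-vector cells: flat and spread, with ordinary stress fibres and only the usual occasional ruffle or filopodium. They should lack the broad lamellipodia produced by active Rac1 and the abundant filopodia produced by active Cdc42. The planned comparison should show this as it stands.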